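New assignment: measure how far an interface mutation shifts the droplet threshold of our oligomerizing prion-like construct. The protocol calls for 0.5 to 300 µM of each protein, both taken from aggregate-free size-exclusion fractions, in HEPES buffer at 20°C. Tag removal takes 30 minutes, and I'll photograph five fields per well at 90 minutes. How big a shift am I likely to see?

Stray aggregates seeding droplets would be the standard objection, but these fractions are free of them.

I'm less comfortable that a handicapped version gets a single chance, at a time suited to the intact one. If the handicap slows it, I'll record lateness as inability. Cancer cells with quite different carboplatin resistance can look alike at three days, probably because the drug hasn't finished killing. There an early reading hides a difference, whereas mine would enlarge one, since the delay falls mainly on the mutant.

I therefore expect an exaggerated shift, perhaps with no mutant droplets at all, which would tempt me to write "abolishes condensation".

In this family, weak constructs can look clear for 10–12 hours after the tag is gone and still condense, probably because droplets are slow to nucleate. My 90-minute pictures can't supply even a minimum fold change. I'll close the chambers straight after adding protease, keep them at 20°C, and compare both series at 16 hours. I'll look again at 24, and extend the wait if the lowest concentration with droplets has fallen.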